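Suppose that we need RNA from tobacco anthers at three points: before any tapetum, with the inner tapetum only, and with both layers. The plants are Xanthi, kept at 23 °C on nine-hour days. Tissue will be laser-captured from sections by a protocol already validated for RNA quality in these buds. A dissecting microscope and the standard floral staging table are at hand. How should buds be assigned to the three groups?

Degradation, the usual anxiety with captured tissue, is covered by the validated protocol. The difficulty is that the groups are defined by hidden anatomy, which invites sorting by something easier to see. A visible sign can separate two internal states only if it changes between them. One that lingers through both merges them, however neatly it is tabulated.

The tempting sign here is the unfused carpel, listed at stage −6, ahead of the tapetum at −5. Using it would put tapetal cells into the supposedly tapetum-free group. The first two groups would look too much alike, and early tapetal genes would be missed or thought to switch on before the tissue exists.

Tobacco carpels close too slowly for this job: in these conditions they remain unfused for some two days after the inner tapetum appears. Keep each bud separate, and section it with the pistil in place. Measure pistil length in the sections, as is necessary below 3 mm, and record fusion, inner tapetum and outer tapetum as three independent observations.

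Use length to guide the search. Look for the first group below 0.6 mm, where carpels are only starting to arch, and for the second at about 0.6 to 0.9 mm. Look for the third from roughly 1.3 mm upwards, treating that boundary as poorly established. Before pooling any captured tissue, confirm the group on a stained section from the same bud, and match replicates by pistil length.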